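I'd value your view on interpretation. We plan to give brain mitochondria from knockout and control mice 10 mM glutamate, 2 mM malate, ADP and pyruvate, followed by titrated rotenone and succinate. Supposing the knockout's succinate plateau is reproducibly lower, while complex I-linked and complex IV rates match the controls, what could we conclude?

Serial additions invite the question of whether retained products are shaping the last rate. That is probably why cancer cells in days-old medium respond so weakly to estradiol: their secretions have nowhere to go.

Such interference needs a product that goes uncleared. Brain mitochondria started on α-ketoglutarate and malate give depressed succinate rates despite rotenone, probably because oxaloacetate inhibits complex II. Your mixture has glutamate, which removes oxaloacetate by transamination, and no added α-ketoglutarate. That is the appropriate background for this comparison.

Run it as planned and read it in the ordinary way. The result would indicate a deficit specific to succinate oxidation, although assigning it to the enzyme itself takes a direct assay.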